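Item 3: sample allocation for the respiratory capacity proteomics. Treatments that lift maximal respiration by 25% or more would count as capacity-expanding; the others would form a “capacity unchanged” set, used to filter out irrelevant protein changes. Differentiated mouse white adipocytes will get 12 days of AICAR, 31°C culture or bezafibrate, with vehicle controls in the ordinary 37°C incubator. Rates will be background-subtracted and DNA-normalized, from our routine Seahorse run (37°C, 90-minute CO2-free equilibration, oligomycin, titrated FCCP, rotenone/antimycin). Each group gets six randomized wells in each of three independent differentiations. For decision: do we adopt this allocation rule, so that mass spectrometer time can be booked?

Six randomized wells in each of three differentiations should reveal a large, consistent increase, and DNA normalization takes care of differences in cell number. Titrating FCCP guards against missing the maximum through a poor dose, while rotenone and antimycin account for nonmitochondrial oxygen use. Those parts could all work perfectly, though, and still leave a treatment in the wrong set.

The arm I would worry about is 31°C. The drug-treated cells and their controls are measured at the temperature they have lived at, whereas the cooled cells get 90 minutes of rewarming before the first reading, and longer before FCCP arrives. A common assay temperature is sensible, because it removes the direct effect of heat on reaction rates, and any extra mitochondrial protein built over 12 days should survive that interval. But maximal respiration in intact adipocytes also depends on fuel delivery, lipolysis, enzyme phosphorylation and membrane fluidity, which can shift within minutes. Cells adapted to 31°C might therefore outperform controls at that temperature yet show little advantage after warming. I can't say that they will, but nothing in your run would distinguish that from a failure to adapt.

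This matters because of what you do with a negative. Calling the cooled cells unchanged turns their proteome into a filter, so any capacity-related proteins they share with the AICAR or bezafibrate groups would be discarded as irrelevant. The mass spectrometry would look clean, with some of your best candidates missing.

I would hold off adopting the rule until you have compared cooled cells and 37°C controls with both equilibrated and assayed at 31°C, with FCCP titrated there, alongside the routine run. Using the same differentiations keeps the delay small. If cooling clears 25% in either temperature-matched comparison, count it as capacity-expanding and record the temperature at which that holds. If it is convincingly near zero in both, it can join the unchanged set, and anything in between should stay out of the filter. Book the spectrometer for after that result.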